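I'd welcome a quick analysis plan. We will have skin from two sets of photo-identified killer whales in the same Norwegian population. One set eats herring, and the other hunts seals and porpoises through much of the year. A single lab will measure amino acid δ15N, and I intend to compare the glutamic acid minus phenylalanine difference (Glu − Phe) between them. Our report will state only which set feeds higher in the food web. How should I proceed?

Calculate Glu − Phe for each whale and compare the group means, just as you propose. In Norwegian killer whale skin, that difference correctly ranks frequent mammal-eaters above fish-eaters.

Trouble arises when the usual equation turns it into an absolute trophic position, which lands about two levels too low. That job calls for the proline formula, 1 + (Pro − Phe − 3.1)/4.5, checked against known diets because results differ between labs. Glu − Phe also misses occasional mammal-eaters, and the order reverses in North Pacific killer whale teeth. You, however, want only a ranking, your hunters take mammals often, and all your samples are skin from one population.

Prepare the samples identically and mix the groups across analytical runs. Average replicate injections so that each whale contributes one value. Then estimate the difference between the group means, with a confidence interval, and check its direction against your feeding records. Expect the seal and porpoise hunters to have the wider gap. Go ahead with Glu − Phe, and report the contrast in per mil.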